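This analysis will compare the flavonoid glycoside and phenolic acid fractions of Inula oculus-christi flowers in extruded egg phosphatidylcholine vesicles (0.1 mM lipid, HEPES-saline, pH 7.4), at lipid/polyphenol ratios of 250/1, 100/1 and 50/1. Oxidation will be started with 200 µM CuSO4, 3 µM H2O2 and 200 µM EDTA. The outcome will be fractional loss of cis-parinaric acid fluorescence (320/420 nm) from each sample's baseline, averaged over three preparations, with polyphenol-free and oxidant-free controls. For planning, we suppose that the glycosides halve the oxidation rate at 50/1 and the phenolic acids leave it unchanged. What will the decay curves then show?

Parinaric acid loses fluorescence when its conjugated tetraene is oxidized, so the curves should track oxidation unless the extracts contribute appreciable optical effects. Both fractions can absorb near 320 nm. However, 50/1 corresponds to only 2 µM polyphenol. With a rough extinction coefficient of 20,000 per molar per centimetre, absorbance is about 0.04, attenuating excitation by around 5% at the centre of a standard cuvette. Dividing by each sample's baseline cancels constant attenuation, and even complete bleaching would shift the signal by only a few percent.

Caffeoyl-type phenolic acids also emit near 420 nm, and a steady background would reduce fractional loss, mimicking protection. To imitate a halved initial rate, it would have to equal the probe's own signal. These compounds fluoresce weakly in water, so at 2 µM they should contribute little beside a normal, roughly micromolar loading of membrane-bound probe. A probe-free blank would quantify this.

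Copper complexed with equimolar EDTA may drive oxidation slowly, making photobleaching more noticeable. That would obscure the comparison only if loss without oxidant approached loss with it, which the planned control will reveal.

The curves should therefore show the supposed difference. Phenolic acid samples will approximately overlie the polyphenol-free oxidized control, while glycosides at 50/1 will give about half its initial slope after allowing for oxidant-free drift. For roughly first-order decay, about 71% of fluorescence will remain with glycosides when the control reaches 50%. Protection should be progressively weaker at 100/1 and 250/1.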